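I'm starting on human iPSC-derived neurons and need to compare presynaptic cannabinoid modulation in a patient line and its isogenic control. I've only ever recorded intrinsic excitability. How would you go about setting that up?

I'd record evoked EPSCs and compare their inhibition by cannabinoid agonists, starting with WIN 55,212-2. Grow both lines side by side on astrocytes for six to eight weeks (NGN2 induction is simplest). First confirm CB1 expression and a WIN response in the control, since both vary with differentiation.

Voltage clamp at -70 mV with a cesium methanesulfonate internal containing 5 mM QX-314, in 2 mM calcium and 50 µM picrotoxin. Place a bipolar electrode 100 to 200 µm away and give paired pulses, 50 ms apart, every 20 seconds. Discard cells whose series resistance exceeds 25 MΩ or changes by over 20%. If network bursts obscure responses, raise magnesium to 3 or 4 mM.

Record five stable minutes, then apply 1 µM WIN for ten. A smaller EPSC with increased paired-pulse ratio and coefficient of variation supports a presynaptic action. Interleave vehicle and 1 µM AM251 pretreatment controls, then add a submaximal dose, around 30 to 100 nM, to look for potency differences. WIN washes out poorly, so use one cell per coverslip and PTFE tubing.

Before calling the lines equivalent, also test the endogenous agonist 2-AG (0.1 to 10 µM) and the partial agonist THC (0.01 to 1 µM). WIN can look normal even at submaximal doses despite impaired CB1 function, probably because it needs few receptors. This may not hold in your neurons, so check by comparing all three in both lines.

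Aim for about 15 cells per line and condition across at least three differentiations, blinded, with differentiation included in the statistics. If evoked responses are unreliable, mEPSC frequency in 0.5 µM TTX is easier, though it can miss effects on calcium channels. Autaptic cultures give cleaner responses but take longer to establish.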